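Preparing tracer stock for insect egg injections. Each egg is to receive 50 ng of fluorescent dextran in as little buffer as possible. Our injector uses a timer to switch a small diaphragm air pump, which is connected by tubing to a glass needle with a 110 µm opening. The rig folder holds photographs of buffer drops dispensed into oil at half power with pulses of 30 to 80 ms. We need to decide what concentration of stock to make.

The concentration depends on the smallest repeatable shot, so establish that first. Half-power photographs may put it about twice as high as necessary.

1. Set the pump to maximum pressure and 10 ms, without a restrictor. Liquid emerges only once pressure overcomes the meniscus, and a weakly driven pump probably gets there too slowly to make small shots consistently.
2. Photograph replicate drops in oil beside a scale. Convert each diameter with V = πd³/6, because steady-flow calculations can greatly overstate brief shots.
3. Shorten the pulse by 1–2 ms at a time, leaving pressure alone. When shots fail or scatter jumps, return to the last stable duration, since every egg needs a dose.
4. Divide the dose by the mean volume. If that is 25 nL, 50 ng requires 2 ng/nL, or 2 mg/mL.
5. Make a small batch and measure fresh drops of it, because viscosity raises the minimum. Allow for roughly 15% variation between doses.

These expectations rest on limited testing, so repeat the calibration for every needle and solution.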